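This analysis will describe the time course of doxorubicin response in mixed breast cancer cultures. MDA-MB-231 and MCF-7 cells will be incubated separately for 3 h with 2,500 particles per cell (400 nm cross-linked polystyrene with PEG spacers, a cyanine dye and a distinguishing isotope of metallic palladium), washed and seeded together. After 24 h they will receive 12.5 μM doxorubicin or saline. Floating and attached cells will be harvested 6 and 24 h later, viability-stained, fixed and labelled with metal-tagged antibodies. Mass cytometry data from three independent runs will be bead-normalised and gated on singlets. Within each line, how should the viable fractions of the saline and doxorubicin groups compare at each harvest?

The palladium isotope identifies each cell's line, while the viability stain marks cells whose membranes have failed. Cross-linked, PEG-modified polystyrene is largely inert, and the metal is held on the particles, so the label is unlikely to harm cells appreciably. Both groups also carry the same load, so any small burden will be included in the saline baseline.

Doxorubicin damages DNA within hours, but membrane failure comes later. In each line, we therefore expect the treated viable fraction to be close to saline at 6 h and clearly lower at 24 h, with saline viability staying high. Because floating cells are included, that widening gap will be read as doxorubicin-induced death.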